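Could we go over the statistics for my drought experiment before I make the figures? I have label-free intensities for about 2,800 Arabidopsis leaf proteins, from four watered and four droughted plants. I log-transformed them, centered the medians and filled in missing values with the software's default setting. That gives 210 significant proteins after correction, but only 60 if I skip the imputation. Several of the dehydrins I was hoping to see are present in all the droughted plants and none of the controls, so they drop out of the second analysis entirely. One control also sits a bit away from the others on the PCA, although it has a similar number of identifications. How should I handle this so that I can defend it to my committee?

Make the unimputed analysis your primary result and report the on/off proteins separately. Many defaults fill gaps with low values, which can create significance, so the extra hits depend on that assumption.

1. Keep proteins measured in at least three plants per group and test them with limma, which stabilises variance estimates at this sample size. Use a Benjamini-Hochberg FDR of 5%, and expect the count to shift from 60.

2. List all proteins found in four plants of one group and none of the other, with intensities and unique peptide counts. Your dehydrins belong here, described as "not detected in controls", without fold changes or imputed p-values. Strong intensities well above the detection limit make this convincing, and a western or qPCR would add support.

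3. Keep the odd control unless you find an independent technical or growth problem. Redo the PCA using only complete proteins, check its correlations and run order, and report whether omitting it changes your conclusions.

4. Put the imputed analysis in the supplement, stating the method, settings and overlap. If your committee wants one test covering everything, proDA models missingness without filling in values.

For figures, use a volcano plot of the tested proteins and a heatmap of the on/off set with missing values in grey. Write these rules down before rerunning, and disclose both original analyses.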